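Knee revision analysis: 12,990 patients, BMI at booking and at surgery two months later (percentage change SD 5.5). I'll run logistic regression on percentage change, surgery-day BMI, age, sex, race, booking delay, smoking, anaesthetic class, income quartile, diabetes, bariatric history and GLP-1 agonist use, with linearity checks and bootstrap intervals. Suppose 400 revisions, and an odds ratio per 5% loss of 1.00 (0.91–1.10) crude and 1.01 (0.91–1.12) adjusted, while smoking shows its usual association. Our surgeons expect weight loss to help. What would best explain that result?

The interval is a useful starting point. With 400 revisions and an exposure SD of 1.1 five-percent units, the expected standard error of the log odds ratio is roughly 0.046, matching the reported width. Smoking's usual association also offers some reassurance that revisions are being captured sensibly.

One possible concern is adjustment for surgery-day BMI. Holding it fixed compares patients who reach the same size from different starting points, removing any benefit that works through being lighter at operation. If that were hiding a substantial benefit, however, the crude estimate should show protection that disappears on adjustment. It moves only from 1.00 to 1.01. Confounding would have to cancel the crude benefit almost exactly, which is possible but less economical. Substituting booking BMI would estimate the total association directly.

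Measurement error deserves more weight, because an SD of 5.5% is about 5 kg in a 95 kg patient, which is large for two months. Differences in scales, clothing and recorded height probably contribute. If half the variance were noise, the corrected adjusted interval would be roughly 0.83–1.25, still centred near one. A true odds ratio of 0.8 would need nearly 60% noise just to reach the edge of the observed interval. Noise therefore limits how firmly a modest benefit can be excluded, but supplies no evidence that one exists.

There is also little reason to expect a large effect. A 5% loss is under two BMI units, achieved briefly and often regained, whereas revision reflects infection, fixation, alignment and years of loading. At a rough 2–3% change in odds per BMI unit, the expected odds ratio would be only about 0.95.

The best explanation is that short-term preoperative weight change of this size has little or no association with revision. A benefit of a few percent remains compatible with the data, and large, sustained weight loss has not been tested here.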